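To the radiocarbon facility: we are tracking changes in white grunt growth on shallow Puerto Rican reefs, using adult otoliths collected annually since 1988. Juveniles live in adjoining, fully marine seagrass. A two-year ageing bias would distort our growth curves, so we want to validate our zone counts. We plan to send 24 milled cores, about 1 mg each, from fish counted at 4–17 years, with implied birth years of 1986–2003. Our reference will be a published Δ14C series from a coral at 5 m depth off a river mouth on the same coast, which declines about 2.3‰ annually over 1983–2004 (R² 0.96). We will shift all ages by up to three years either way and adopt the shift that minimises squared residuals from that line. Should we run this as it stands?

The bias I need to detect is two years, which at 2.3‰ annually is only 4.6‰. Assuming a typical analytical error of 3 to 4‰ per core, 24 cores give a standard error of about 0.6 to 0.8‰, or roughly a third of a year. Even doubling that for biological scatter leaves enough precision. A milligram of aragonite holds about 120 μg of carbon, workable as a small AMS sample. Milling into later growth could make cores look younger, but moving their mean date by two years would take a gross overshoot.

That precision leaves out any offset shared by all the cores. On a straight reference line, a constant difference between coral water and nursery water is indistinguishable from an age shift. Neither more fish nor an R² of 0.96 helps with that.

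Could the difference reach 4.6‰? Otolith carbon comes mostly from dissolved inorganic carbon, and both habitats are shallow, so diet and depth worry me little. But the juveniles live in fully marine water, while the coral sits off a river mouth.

Does that setting tell me what correction to make? A river can bring old carbon from limestone or bomb-enriched carbon from recent vegetation, and I know neither its chemistry nor its reach. The coral could read low, high or true. If it read about 5‰ high, fish counted two years too young would sit neatly on its line, and I would validate the very error I set out to find. Choosing a coral away from runoff would only give me another record whose agreement with these fish is untested.

The anchor has to come from local otoliths dated without zone counts. The annual collections provide that, because the edge of an adult otolith formed shortly before its known capture date, and the reefs adjoin the fully marine nursery. Young adults would be best, since their wide outer zones give enough carbonate from a short period.

I would not run this as it stands. I would hold the 24 cores and first measure about 25 such edges, spread from 1988 through the latest candidate birth years, each dated to the middle of the growth sampled. Their regression will show any offset in the coral and supply the local line against which I would fit the age shifts, allowing for that line's own uncertainty.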